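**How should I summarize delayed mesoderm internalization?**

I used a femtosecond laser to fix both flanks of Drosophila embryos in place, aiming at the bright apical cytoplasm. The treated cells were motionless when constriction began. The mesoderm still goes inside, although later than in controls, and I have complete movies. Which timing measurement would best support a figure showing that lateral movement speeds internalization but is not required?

First establish whether the flanks were still attached when the mesoderm went in. A focus 2–5 μm below the tissue surface makes an anchor that resists and later detaches. For one that survives invagination, you must focus where the epithelium touches the vitelline membrane. Your delay may simply be the wait for release.

Early stillness proves little. Lateral cells only begin their main shift, around 35 μm, some six minutes after ventral apices have shrunk by 20%.

For your existing movies:

1. Generate kymographs crossing each treated row and spanning the whole event.
2. Mark any resumption of ventral movement, separately for each flank. Losing just one side can allow late internalization.
3. Plot release and internalization times together, and count a row as fixed only before its release.

To test the requirement properly:

1. Fill the back aperture of a 1.1 NA water objective with a 1,030 nm, 50 MHz femtosecond beam. Start near 200 mW at that aperture, with 40 ms exposures. Recalibrate if your optics differ.
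2. Focus on the apical surface, as close to the vitelline membrane as you can. This is the decisive change.
3. Lay a ventrolateral or mid-lateral row on each side, parallel to the anterior–posterior axis, refocusing to follow the curvature. Allow 12–20 seconds per 150 μm.
4. Repeat the kymograph check. If rows come loose, fix the depth before adjusting power.

With both rows intact, expect apical constriction without internalization between them. Keep them well away from the dorsal side, since rows within about 45° of that midline generally allow internalization anyway.

The depth advice is bench experience, with no established relation between depth and holding time. Tissue can also rip away from a well-placed site, so inspect every embryo that goes into your figure.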